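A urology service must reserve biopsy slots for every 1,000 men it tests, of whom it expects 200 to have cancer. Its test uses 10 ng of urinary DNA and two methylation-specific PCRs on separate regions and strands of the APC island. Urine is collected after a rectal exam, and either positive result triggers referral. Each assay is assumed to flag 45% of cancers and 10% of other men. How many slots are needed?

Referrals are true positives plus false positives, so derive each from what reaches the reaction. Ten nanograms is about 3,000 copies of a locus. Conversion losses and aliquoting can leave hundreds, few from tumor despite the exam. The two targets lie on different strands and often different fragments, so one can be present while the other is absent.

If the assays independently detect a and b of N men, both miss N(1 − a/N)(1 − b/N). Subtracting from N gives U = a + b − ab/N. Heavy shedders tend to trigger both, so retain a fraction k, about 0.7, of the gain over the larger count M.

For cancers, M = 90 and U is about 140, so M + k(U − M) is about 125. For the other 800 men, M = 80 and U = 152, giving about 130.

Reserve roughly 255 slots. Treating the assays as interchangeable would give 170, and most of the shortfall would be men without cancer.

Support for k is slim, and pairs differ widely. Measure the either-positive rate in local cases and controls before fixing the schedule.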